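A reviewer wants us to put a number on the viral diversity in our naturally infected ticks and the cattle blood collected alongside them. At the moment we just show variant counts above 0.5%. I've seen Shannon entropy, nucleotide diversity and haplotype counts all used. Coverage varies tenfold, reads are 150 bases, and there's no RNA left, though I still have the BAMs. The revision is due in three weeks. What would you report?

Report nucleotide diversity (π) per sample. It is relatively insensitive to depth and comes straight from your BAMs. Variant counts and Shannon entropy are more affected by coverage and rare errors, and 150-base reads won't support reliable genome-wide haplotype counts.

- Filter to base quality 30 and mapping quality 20, trim any primers, and count overlapping mates once. Remove duplicates unless these are amplicons.
- Use positions covered adequately across samples, say 500-fold with a 2% variant cutoff. Your 0.5% is hard to defend without replicates or an error control.
- Calculate π with SNPGenie or from allele counts, averaging over all retained positions, including invariant ones.
- For the supplement, downsample to a common depth and repeat at 1%, 2% and 5% cutoffs.
- Plot every sample and give the tick versus cattle difference with a bootstrap confidence interval, resampling by animal or herd where samples are linked.

Blood may oxidize guanine in RNA, adding false G-to-T calls. The 2% cutoff should remove most, but compare all twelve substitution types across sample types and batches. If blood samples show excess G-to-T, report π with and without it for both ticks and cattle.

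Also plot π against depth and any Ct values you have, since downsampling can't correct for low template input. State that limitation and the lack of technical replicates, and analyze any pooled ticks separately. If the difference only appears at the lowest cutoff, call it inconclusive. This should take a few days.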